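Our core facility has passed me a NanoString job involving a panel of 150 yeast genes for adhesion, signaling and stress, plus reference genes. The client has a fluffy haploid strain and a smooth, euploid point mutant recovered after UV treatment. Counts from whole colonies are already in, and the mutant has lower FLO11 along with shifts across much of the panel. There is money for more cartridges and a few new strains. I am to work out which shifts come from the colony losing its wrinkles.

A rushed report would add flo11Δ, find a large overlap, and blame the missing wrinkles for all of it. Yet wrinkles can disappear with hardly any transcriptional response. Deleting FLO11 has wide effects of its own, reaching back to its regulators TEC1 and MGA1, so it can resemble aneuploids or point mutants that repress FLO11. Counting probes instead of reads does nothing to separate those explanations.

My work order will run as follows.

1. I will request two independent cis3Δ isolates and two flo11Δ isolates in the fluffy parent. If cis3Δ is not smooth, we will need a different structural gene.
2. I will run them with the parent and UV mutant, all grown together, making sure the panel covers TEC1, MGA1 and FLO10. After scaling to stable reference genes, I will calculate log2 ratios to the parent. These euploid strains need no dosage correction.
3. I will accept cis3Δ only if most of its FLO11 signal remains. Among comparably smooth strains, the least perturbed one sets my estimate for shape, although it may have quirks of its own.
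4. I will plot both deletions against the UV mutant and look at how far the top responders move. A correlation coefficient alone cannot tell me that.
5. I will list shifts of similar size in all smooth strains as shape candidates. Shifts the mutant shares only with flo11Δ fit a response to reduced Flo11, possibly including regulators that promote smoothness. Shifts confined to the mutant point to other effects of its genotype.

The client should know that cis3Δ has been characterized for this purpose in only one background on rich medium, which is why I am checking it on their plates. Colony rims may not match, and a bulk panel misses local responses and unprobed genes. Signaling by Flo11 is unproven, so I will suggest restoring its expression in the mutant to see which shifts disappear.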